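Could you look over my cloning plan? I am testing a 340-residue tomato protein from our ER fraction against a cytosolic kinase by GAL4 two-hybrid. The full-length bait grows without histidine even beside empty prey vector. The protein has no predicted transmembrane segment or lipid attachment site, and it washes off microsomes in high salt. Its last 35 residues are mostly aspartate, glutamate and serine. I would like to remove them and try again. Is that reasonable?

Yes, go ahead with the deletion. Trimming the C-terminus of an ER protein is a particular risk when that end holds its only membrane helix. In such tail-anchored proteins, the anchor region can supply the binding surface or position the partners, so the intact protein should be the primary construct. Yours has no helix and is released by salt, which marks it as a peripheral protein. There is no anchor to preserve.

Treat this as ordinary bait autoactivation, for which an acidic stretch is a likely cause.

1. Clone residues 1 to 305, followed by a stop codon, behind the DNA-binding domain.
2. Check expression by immunoblot, and retest with empty prey vector. If slight background remains, find the lowest 3-AT concentration that suppresses it.
3. Test the kinase on histidine and adenine selection, alongside a known positive pair and an unrelated soluble prey.
4. Also swap orientations, using your full-length protein as prey, where its activating stretch should not matter.

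Confirm any positive by co-immunoprecipitation from plant tissue.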